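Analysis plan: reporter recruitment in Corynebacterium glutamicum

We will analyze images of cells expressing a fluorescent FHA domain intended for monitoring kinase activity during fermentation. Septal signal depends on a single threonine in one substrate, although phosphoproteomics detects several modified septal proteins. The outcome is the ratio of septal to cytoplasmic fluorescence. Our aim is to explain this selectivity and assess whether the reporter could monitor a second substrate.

Septal fluorescence arises as whole proteins recruit the reporter according to their accessible phosphosites and all their contacts with it. Motif exchange may therefore move nothing, and will serve only as a diagnostic. We will model each complete phosphoprotein with the domain and select outlying contacts unique to the recruiter. The primary comparison will cover wild type, substrate mutant, reporter mutant and double mutant. Reductions will count only with unchanged phosphorylation and reporter abundance, and no aggregates. If domains with different preferences share the recruiter, we will report availability as a possible cause. Retargeting will be treated as exploratory.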